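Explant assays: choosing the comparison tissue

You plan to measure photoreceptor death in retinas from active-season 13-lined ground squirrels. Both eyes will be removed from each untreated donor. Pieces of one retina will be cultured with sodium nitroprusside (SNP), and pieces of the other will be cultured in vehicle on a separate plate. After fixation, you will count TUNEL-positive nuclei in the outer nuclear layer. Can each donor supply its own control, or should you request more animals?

Diagnosis: Each donor can supply its own control.

The second eye becomes unreliable when SNP is injected into a living squirrel. After 30 μL of 1.2–1.5 mM in one vitreous during the active season, roughly half of the opposite eyes given buffered saline also degenerate, which shrinks the difference between eyes. How this happens has yet to be worked out. Such experiments need baseline imaging of each eye and separate animals given only vehicle.

In your protocol, the eyes are out of the animal and apart before either meets SNP. They share no circulation, nerves or medium, so nothing in the donor can carry an effect between them. Pairing then does its usual job of removing variation due to age, season and individual biology.

Procedure:

1. Assign the left or right retina to SNP at random for each donor, so that treatment is not tied to side or dissection order.
2. Cut pieces of equal size from corresponding regions, because photoreceptor density varies across the retina. Keep the time to culture similar.
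3. Prepare SNP fresh and shield the stock from light. Add the same volume of its solvent to the control medium.
4. Give both plates the same medium, temperature, lighting and incubation time, then fix and stain them together.
5. Have someone unaware of treatment count several fields per piece. Express TUNEL-positive nuclei as a fraction of all nuclei in the outer nuclear layer.
6. Average the pieces from each retina and subtract the vehicle value from the SNP value. This accounts for the background death caused by dissection and culture.
7. Report the mean difference and its confidence interval, using a paired test with the number of donors as the sample size.

Resolution: Proceed with the paired cultures. You do not need to request a separate group of control animals.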